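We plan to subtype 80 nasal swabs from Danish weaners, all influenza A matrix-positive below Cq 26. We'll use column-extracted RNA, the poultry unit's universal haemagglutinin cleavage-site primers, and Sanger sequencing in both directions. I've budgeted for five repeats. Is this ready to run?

You are asking one detector, proven on one group, to recognise all its relatives. Relatives lacking the feature it grips simply look absent. One antibody against a modified DNA base, for instance, barely binds when the opposite strand is unmodified, for reasons unknown.

Your primers were proven on bird viruses and probably fit pig lineages poorly. They can fail on most European swine swabs, even strong ones, so five repeats are unlikely to save the survey.

Change the primers before starting. Align recent regional avian-like H1, human-like H1, pandemic H1 and H3 separately, and design one pair for each, spanning 180–230 bases across the cleavage site. Keep degeneracy low and match the 3′ ends closely. Pool them at 0.2 µM per primer in a one-step RT-PCR, and try every lineage before committing the 80 swabs.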